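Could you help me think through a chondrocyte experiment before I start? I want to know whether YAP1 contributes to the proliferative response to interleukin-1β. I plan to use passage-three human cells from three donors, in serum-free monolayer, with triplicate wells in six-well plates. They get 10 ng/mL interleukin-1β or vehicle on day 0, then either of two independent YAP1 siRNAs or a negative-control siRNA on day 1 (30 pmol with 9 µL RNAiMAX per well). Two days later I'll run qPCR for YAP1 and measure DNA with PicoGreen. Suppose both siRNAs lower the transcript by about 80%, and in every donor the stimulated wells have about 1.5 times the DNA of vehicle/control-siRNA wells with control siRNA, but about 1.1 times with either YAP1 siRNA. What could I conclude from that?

You could reasonably conclude that YAP1 contributes to the interleukin-1β-induced increase in cell number in these cultures. Knockdown cuts the excess DNA from about 50% to about 10% in all three donors.

Nonspecific killing would also lower DNA, but it is an unlikely explanation here. Your control wells receive the same ordinary dose of lipid and RNA, so they share any transfection toxicity. Sequence-specific toxicity would require two unrelated siRNAs to kill to the same extent by coincidence. Your design also includes vehicle wells with each YAP1 siRNA, so report the stimulated-to-vehicle ratio for each siRNA. Those wells would have to fall to about 0.73 of control for a general loss of cells to explain the whole effect, whereas values near 1.0 confirm a blunted response.

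Average the triplicates and analyse the donors as three paired replicates. Describe YAP1 as contributing to the response, since the remaining 10% could reflect residual protein, growth before knockdown took effect, or a YAP1-independent route.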